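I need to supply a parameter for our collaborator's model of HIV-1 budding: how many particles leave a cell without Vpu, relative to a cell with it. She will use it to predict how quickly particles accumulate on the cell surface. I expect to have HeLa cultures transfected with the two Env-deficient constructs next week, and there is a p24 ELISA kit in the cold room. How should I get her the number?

The usual approach is to divide one clarified-medium reading by the other, but that counts free p24 along with particles, and her model is about particles. In HeLa cells the medium difference is about 5–8-fold, whereas the pellet difference can be about 20-fold. Her parameter could be near one sixth or one twentieth depending on which sample I assay.

I can't just choose the bigger effect. Restriction might leave a smaller share of p24 pelletable, but unequal transfection or a poorly recovered pellet might also widen the gap. Results vary between labs too, so I need to check this in our cultures.

I'll clear each supernatant at 800 g for 8 minutes, put aside an input aliquot, and spin equal volumes for three hours at 23,000 g. Then I'll run input, pellet and leftover liquid in the same ELISA, in matched buffer. After allowing for volumes, pellet and leftover must add up to input. If they don't, I'll sort out recovery or assay interference before sending anything, since a lost pellet would enter her model as retained particles.

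Next I'll work out f, pellet p24 divided by input p24, for each construct. Taking ratios as plus Vpu over minus Vpu, the pellet ratio equals the medium ratio × f(plus) / f(minus). She needs the reciprocal. If the fractions match, either ratio will do. If they don't, the medium ratio can err in either direction, so I can't offer it as a bound.

I also need cell-associated p24 to compare total production. A weaker transfection would shift both ratios and look like retention.

Once the amounts balance and production is comparable, I'll send her the reciprocal of the pellet ratio. I'll attach both ratios and the recoveries, with the medium value labeled as supernatant antigen.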